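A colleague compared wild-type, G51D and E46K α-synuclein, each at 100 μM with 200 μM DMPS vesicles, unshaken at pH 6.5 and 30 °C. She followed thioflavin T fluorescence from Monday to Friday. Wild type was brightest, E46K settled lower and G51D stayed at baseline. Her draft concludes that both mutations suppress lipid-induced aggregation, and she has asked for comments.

Four days cannot support that conclusion. On DMPS, these mutants can stay flat or pause on false plateaus for 200–300 h, then become 50 or more times brighter than wild type. Repeat the experiment in a sealed plate, programming 600 h and recording at least 400 h. Keep the wild-type plateau below 1% of the detector range so that late rises stay on scale. Examine spare wells by circular dichroism and electron microscopy at 200, 400 and 600 h, because structure changes even under flat fluorescence. Then rank the variants at several shared times.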